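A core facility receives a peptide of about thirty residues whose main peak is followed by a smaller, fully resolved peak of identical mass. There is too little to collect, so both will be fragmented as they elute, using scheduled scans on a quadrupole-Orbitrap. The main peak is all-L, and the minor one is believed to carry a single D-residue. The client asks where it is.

Inverting a residue changes no fragment mass, so its position must be read from how intensity is shared among cleavages. That sharing depends on precursor charge. A lower charge might seem to preserve stereochemical differences, yet 3+ can give a full ladder without the site information that 4+ carries. The mechanism is unknown, so inject a known central epimer and schedule the charge that locates it. Without one, the higher abundant charge is only a guess.

Signal also varies during elution, so each scan needs normalising. Collect about twenty HCD spectra per species, starting at 20% normalised collision energy. Match b and y ions within 10 ppm, keeping charges separate, and compute I = fragment intensity / total matched intensity. Then t-test ΔI = I(minor) − I(main) for each y²⁺ ion.

In N residues, y(n) forms by cleavage after residue N − n. The strongest significant gain suggests that residue or its predecessor, so report about three residues. Sites near the ends may show nothing. Support across instruments is lacking, which makes the epimer check important here.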